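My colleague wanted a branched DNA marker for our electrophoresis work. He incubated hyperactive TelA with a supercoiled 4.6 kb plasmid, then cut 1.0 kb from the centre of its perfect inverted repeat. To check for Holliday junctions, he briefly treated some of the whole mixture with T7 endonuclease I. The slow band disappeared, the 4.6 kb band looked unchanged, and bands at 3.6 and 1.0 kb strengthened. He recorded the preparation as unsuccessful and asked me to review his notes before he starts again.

He should keep the preparation, because those are the main fragments a real junction of this kind should give. His verdict assumes that the nuclease cuts two opposing strands and leaves arms in pairs. With hyperactive TelA and a perfect inverted repeat, the arms mostly emerge singly, consistent with four-strand cleavage. This occurs in crude and purified samples, even with just 3 units for 10 minutes at 30 °C.

His order of reactions was sound, since negative supercoiling promotes recombination. The prediction is what needs redoing. The centre-to-end distances, 1.0 and 3.6 kb, give the dominant bands, with less stain in the shorter at equal molarity. Their sum, 4.6 kb, is a secondary product. So are 2.0 and 7.2 kb, which would show that matching arms had been joined.

The gel does not yet settle the matter. He should excise each slow species and digest it alone, because unreacted plasmid currently covers any 4.6 kb product. Very slow multimers may give somewhat more paired arms. Beside each digest he needs an untreated portion, as TelA's normal resolution reaction also yields 1.0 and 3.6 kb DNA. Finally, he should expose unreacted linear plasmid to the nuclease to exclude direct cutting at the repeat. If arms appear only when the slow material is digested, the result supports a junction.

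I would not rebuild the site in the hope of a conventional pattern. One asymmetric central position has essentially no effect, and three can yield either paired or mostly single arms from the same plasmid. Only matched digests of both designs would show how his mutant behaves. Should he need pairing orientation, which lone arms cannot supply, he can try a lower dose and a time course.

His notes should leave the mechanism open. The pattern is known only from one laboratory's qualitative TelA gels, and excess digestion remains possible.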